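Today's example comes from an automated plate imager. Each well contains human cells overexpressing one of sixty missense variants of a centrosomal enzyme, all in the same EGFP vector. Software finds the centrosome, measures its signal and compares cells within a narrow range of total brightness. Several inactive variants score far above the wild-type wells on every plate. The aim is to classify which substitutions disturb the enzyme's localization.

What has this design never varied? The tag. EGFP can pair weakly with itself, which might retain protein in a small, crowded structure. If active enzyme limits its own recruitment, the wild type could escape while every inactive variant gets caught. Agreement among alleles would then look like biology. Filtering on total brightness doesn't help, because it leaves concentration at the centrosome uncontrolled.

Before classifying anything, move the hits and the wild type into an otherwise identical vector carrying an unrelated monomeric tag, such as mScarlet. Check that the retagged wild type is functional. Run both sets at comparable expression and calculate (centrosome − background)/(cytoplasm − background) from mean intensities. Keep the variants that differ from their own wild-type control under both tags, allowing for variation between replicates.

Flag the rest as likely tag artifacts. Since the red fusion could be the faulty one, resolve those cases with monomerized GFP or a small epitope, ideally at native expression. I can't tell you how many to expect. The evidence is slim, and pairing is only a suggested explanation.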